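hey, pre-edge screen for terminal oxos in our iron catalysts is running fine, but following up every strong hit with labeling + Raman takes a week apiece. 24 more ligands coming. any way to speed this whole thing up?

Yes, I'd add a quick triage step, then save labeling and Raman for one representative per ligand family, the oddballs and anything you plan to feature in a paper.

Start with the XAS you're already collecting. Compare edge position and pre-edge energy and shape with your confirmed hits, and extend strong hits into EXAFS while they're still mounted. An oxygen at about 1.62 to 1.68 Å supports a terminal oxo, while one near 1.8 Å with an iron neighbor suggests a bridged dimer. That check matters because dimers and tetrahedral ferric sites also give strong pre-edges. A diiron(IV) core with two lopsided oxo bridges may even match a terminal oxo in area, so if your ligands allow dimers, check even the strongest hits for an iron neighbor within about 3 Å.

For the new ligands, run cold UV-vis first to find when each intermediate peaks and drop those with poor yields. Many nonheme S = 1 ferryls have a weak band around 700 to 900 nm, though its absence won't exclude other oxos. Cold-spray MS with oxygen-18 water is another same-day check if the oxo exchanges. If you have easy Mössbauer access, that's better for mixtures.

Then batch the Raman. Make both isotope samples from one precursor stock on the same day, freeze six to eight pairs, and run them with one alignment and solvent blank. Measure each unlabeled sample first to find workable conditions. Try the triage on your past hits before relying on it, and report any you don't confirm as provisional.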